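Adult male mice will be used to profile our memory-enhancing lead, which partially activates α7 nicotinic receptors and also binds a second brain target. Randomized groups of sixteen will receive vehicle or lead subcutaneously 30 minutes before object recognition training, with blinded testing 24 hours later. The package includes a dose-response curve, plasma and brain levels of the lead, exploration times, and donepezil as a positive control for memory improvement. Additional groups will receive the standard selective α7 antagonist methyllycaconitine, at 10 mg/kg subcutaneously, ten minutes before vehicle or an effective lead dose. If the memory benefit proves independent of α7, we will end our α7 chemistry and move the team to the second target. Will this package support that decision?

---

The result that would end the α7 chemistry is a memory benefit that survives methyllycaconitine, so I need to consider how that could happen misleadingly. Altered exploration or biased scoring could imitate memory, but exploration times, randomization and blinding cover those. The antagonist might impair memory itself, which its vehicle group helps assess. At 10 mg/kg it might also block other nicotinic receptors, but that would tend to make the lead look falsely dependent on α7, and would not trigger the move.

Incomplete blockade would trigger it. Methyllycaconitine is very potent on isolated receptors, but here it must reach the brain and stay there. It is a large alkaloid of nearly 700 daltons, with limited brain penetration and rapid clearance in rodents. It is given 40 minutes before training, and the lead may go on acting through hours of consolidation. Because the antagonism is competitive, blockade weakens as its concentration falls relative to the lead's. A partial α7 agonist can also improve memory at low occupancy, so a small unblocked fraction might preserve the whole benefit. The generous dose helps and may be sufficient, but dose alone cannot establish that, and laboratories differ on how well systemic dosing blocks brain α7 receptors.

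Does anything in the package show that the block worked? Brain levels are measured only for the lead. Donepezil shows that the task detects improvement, but says nothing about antagonism. The antagonist-only group cannot settle it either, since untreated mice may already be near chance at 24 hours. Failed blockade and true independence could therefore give identical results. I cannot say that blockade will fail, but I am confident this design could miss the failure.

As it stands, the package would not justify ending the α7 program. Add lead and vehicle groups in α7 knockout mice and their wild-type littermates, and move the team only if the benefit persists at comparable size without the receptor.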